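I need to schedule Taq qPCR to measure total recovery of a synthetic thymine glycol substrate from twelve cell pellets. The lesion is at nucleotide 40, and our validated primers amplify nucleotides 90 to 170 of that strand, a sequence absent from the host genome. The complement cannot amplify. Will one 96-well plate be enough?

Cellular DNA shouldn't add signal, since it lacks the target.

I am amplifying a damaged template, though, and an obstacle that is only sometimes passed leaves molecules neither fully counted nor fully excluded. In a repair assay, thymine glycol does just that, and I'd book an extra run to test a primer ending one base past it.

But the obstacle has to lie within the stretch being amplified. Mine is fifty nucleotides outside, so repaired and unrepaired strands offer identical targets. This is an ordinary reference amplicon, and I want both kinds counted.

Twelve samples in triplicate take 36 wells, six standards take 18, and no-template controls take three. I'll run those 57 wells on one plate with the existing primers.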